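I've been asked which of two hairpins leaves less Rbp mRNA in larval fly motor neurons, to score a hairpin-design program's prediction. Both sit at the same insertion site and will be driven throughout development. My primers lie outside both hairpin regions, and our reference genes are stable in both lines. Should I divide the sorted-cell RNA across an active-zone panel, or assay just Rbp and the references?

The familiar worry is amplifying the hairpin's own transcript, but my primer positions exclude it.

I am using a tool that may remove more than its target. Trimming a fungal protein's secretion signal can likewise erase its recognition by a plant, possibly by taking needed residues along. Long-term Rbp RNAi brings unc-13 mRNA down by around half, and cac and Rim with it, so anyone explaining a phenotype must measure those partners.

But that error needs a phenotype to misattribute, and I have none. The partners may well fall, and whichever line has less Rbp mRNA will still have less.

I'll assay just Rbp and the references across biological replicates, and report the difference with its confidence interval.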